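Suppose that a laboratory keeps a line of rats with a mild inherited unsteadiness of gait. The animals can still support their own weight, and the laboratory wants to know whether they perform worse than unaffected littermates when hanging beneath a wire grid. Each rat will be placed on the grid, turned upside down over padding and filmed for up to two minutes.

Most people would time the fall and count lost footholds as errors. Both can mislead. Sixteen-week-old woozy mice, which have ataxia and muscle disease, hang about as long as controls but pause more, while controls release their hindlimbs roughly twenty times as often. Rats may differ, so check. Alongside latency, score immobility and hindlimb releases (hindpaws off, forepaws holding) blind to genotype. Keep releases out of error totals. Read more releases as better function and more immobility as worse if, within each genotype, beam-walking missteps fall with releases and rise with immobility.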